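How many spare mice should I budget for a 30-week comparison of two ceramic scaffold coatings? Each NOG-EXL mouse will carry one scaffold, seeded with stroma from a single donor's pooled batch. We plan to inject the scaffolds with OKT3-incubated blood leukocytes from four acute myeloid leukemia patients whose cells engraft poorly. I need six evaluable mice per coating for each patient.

Stromal variation is the usual concern, but your single batch takes care of it.

I'd look instead at relying on the recipient to remove antibody-coated cells that you deposit outside its circulation. A niche may protect such cells, although that explanation is untested. If some patients' T cells survive, graft-versus-host disease could remove most of those patients' mice. The losses would cluster by sample, so spares might simply be lost too.

In humanized ossicles and bone, OKT3 that works intravenously can fail when weak, unsorted leukemia is injected locally. Results differ among labs, and your strain and scaffolds need their own check.

Before fixing numbers, pilot intravenous delivery with these weak samples, since a vigorous one could hide the problem. That route colonizes ossicles about equally well without irradiation, but confirm that it reaches your scaffolds. Track human CD3 monthly, counting 1% as expansion, and budget from the pilot's losses. If you must inject scaffolds, physically deplete T cells first.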